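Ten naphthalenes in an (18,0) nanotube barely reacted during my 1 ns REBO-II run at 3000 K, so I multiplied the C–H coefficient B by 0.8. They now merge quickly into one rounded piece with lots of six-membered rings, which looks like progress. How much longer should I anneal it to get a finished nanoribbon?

More annealing is unlikely to help, because you are probably making a cage. Cutting B by 20% drops the C–H energy to about 3.2 eV, whereas ribbons need roughly 3.7–4.0 eV. Too little hydrogen stays attached to stop the edges closing.

Restore B and restart from the molecules, with the attractive C–H exponent at 1.54 Å⁻¹ instead of 1.4344. Explore 1.50–1.57 by hundredths, deleting no hydrogen. Judge flatness and edge coverage alongside hexagons, aiming for a bound H/C ratio around 0.3. Lower the exponent if bare edges curl, and raise it if hydrogen-rich fragments linger.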